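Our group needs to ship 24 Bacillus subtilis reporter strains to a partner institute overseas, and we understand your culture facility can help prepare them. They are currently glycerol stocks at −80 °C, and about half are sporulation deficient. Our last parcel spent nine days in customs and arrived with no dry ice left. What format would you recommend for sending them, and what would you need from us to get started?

We'd recommend shipping at ambient temperature, with the sporulating strains as dried spores on sterile filter discs and the sporulation-deficient strains freeze-dried in a protectant such as 10% skim milk. Both should tolerate several weeks in customs. Agar stabs are cheaper and quicker, but non-sporulating B. subtilis can die off on agar, making them a gamble over nine days. For any strain that dries poorly, the fallback is a courier that replenishes dry ice during holds.

To start, please send us a fresh plate or frozen aliquot of each strain, keeping your master stocks. We also need a spreadsheet of strain names, parent backgrounds, genotypes, inserted genes and their sources, resistance markers, growth requirements and sporulation status. Flag any replicating plasmids, so that retention can be checked.

Please include the recipient's contact details, your deadline, the biosafety classification and any material transfer agreement. Ask your partner about GMO import permits now, as these often take longest. Non-pathogenic engineered strains generally travel as UN3245, which your shipping officer should confirm.

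Allow roughly three to four weeks for preparation, including a trial revival after two weeks at 30 °C. We'd make two sets and hold one back in case the parcel is lost. On arrival, your partner should rehydrate in LB, streak on selective agar, check reporter activity and freeze stocks promptly.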